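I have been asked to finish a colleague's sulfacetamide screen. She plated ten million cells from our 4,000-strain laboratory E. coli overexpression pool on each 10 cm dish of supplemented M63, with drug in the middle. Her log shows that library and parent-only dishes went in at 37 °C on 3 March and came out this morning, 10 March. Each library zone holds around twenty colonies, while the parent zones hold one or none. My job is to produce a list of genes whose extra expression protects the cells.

The usual approach is to pick whatever is inside the zone once the lawn has grown, and its flaw is that the lawn can finish long before resistant cells become visible. Those cells sit in much more drug and may remain partly inhibited. This matters with sulfonamides such as sulfacetamide, where a 48-hour reading can miss real hits and plates need about a week.

The log settles it, though. From the third to the tenth is seven days, and the controls had the same time. These dishes have reached the working endpoint, so I can score them as they are.

Coverage looks adequate. Ten million cells divided among 4,000 strains gives 2,500 each. The selective band just inside the zone edge is roughly 200 mm² out of about 7,850 mm², which leaves some sixty cells per strain under selection.

Next comes background. If spontaneous mutants or fading inhibition explained these colonies, I would expect similar numbers on the parent dishes. Those are nearly bare, so the library's excess is worth pursuing.

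Today I will photograph everything and pick the colonies. My ceiling is about 48 per dish, so I can take them all. I will sequence the inserts and list a gene only if it turns up in at least two separate colonies, since a lone colony could owe its survival to an unrelated mutation.

For confirmation, I will mix each candidate with the parent at 1:500 and repeat the assay with the same seven-day incubation. I will identify four colonies from each zone and regard three or four matches as strong support.

The report will give the medium, temperature and duration. It will also say that very small effects may have gone undetected, so absence from my list does not prove that a gene is irrelevant. I see no reason to hold up the picking.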